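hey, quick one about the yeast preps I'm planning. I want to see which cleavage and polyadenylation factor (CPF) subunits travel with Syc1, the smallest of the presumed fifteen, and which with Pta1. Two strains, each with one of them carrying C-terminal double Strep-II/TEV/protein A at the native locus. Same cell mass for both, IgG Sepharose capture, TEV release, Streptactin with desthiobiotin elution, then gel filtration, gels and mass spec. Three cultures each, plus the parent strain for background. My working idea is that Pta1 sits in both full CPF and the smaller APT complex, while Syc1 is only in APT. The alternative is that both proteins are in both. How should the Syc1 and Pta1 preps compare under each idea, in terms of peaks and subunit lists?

Tandem purification relies on stable, soluble complexes that tolerate a tag. CPF suits it well, though with a bait as small as Syc1, I'd consider whether the tag could exclude it from CPF and mimic your hypothesis. It would have to abolish CPF binding while sparing assembly with largely the same neighbours in APT. That's unlikely, and your Pta1 strain checks it, because its Syc1 is untagged. CPF could also shed APT during purification, but it would have to fall apart almost completely to mislead you, and intact CPF from the Pta1 prep would argue against that.

If you're right, Pta1 should give two peaks. The earlier is CPF, with fourteen subunits: Cft1, Cft2, Ysh1, Mpe1, Pap1, Pfs2, Fip1 and Yth1, plus Pta1, Pti1, Ref2, Swd2, Glc7 and Ssu72. The later is APT, containing those last six plus Syc1. The Syc1 prep should give only APT, with the eight CPF-specific subunits near parent-strain background.

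If both proteins are in both complexes, both baits should give both peaks, perhaps in different proportions, with all fifteen subunits in the CPF peak. Run the mass spec peak by peak, since the unfractionated Pta1 prep will list all fifteen either way.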